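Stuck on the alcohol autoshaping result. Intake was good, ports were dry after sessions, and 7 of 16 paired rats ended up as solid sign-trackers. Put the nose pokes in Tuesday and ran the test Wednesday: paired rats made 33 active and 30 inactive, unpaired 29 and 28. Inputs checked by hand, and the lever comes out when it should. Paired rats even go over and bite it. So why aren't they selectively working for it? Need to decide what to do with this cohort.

Most likely, one test was too few. With ethanol cues, preference for the active hole may not appear until the second to fourth test, and then only in sign-trackers. The biting shows the lever still attracts them, though not yet that it reinforces poking. Keep the cohort and retest. Timing varies between labs, and food cues commonly work in one session, so check the time course in your own rats.

1. Plot the seven sign-trackers separately, since the other nine could dilute the effect. Split Wednesday's data into 5 or 10 minute bins and look for a late active preference. Exploration of the new holes might mask an early one, but that is unproven, and gradually learning which hole produces the lever could look the same.

2. Give two or three reminder sessions with ethanol, keeping each group's original contingency, to restore the cue's value after the unrewarded test. Cover the holes so that poking can't be accidentally rewarded.

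3. Run about four daily tests without ethanol, keeping each rat's active side. Have each active poke produce the lever for about 3 seconds. Inspect both holes in every session, because a preference can emerge and then fade.

4. Decide the analysis now. Model counts by group, hole and session, with the group by hole interaction as primary. Plan a comparison of sign-trackers with the other paired rats, and correct for multiple tests. Record presentations earned and lever contacts too, because time spent biting competes with poking.

If both holes stay high, watch the video. Rats that poke one and then the other can credit the wrong hole, so separate the holes further and make sure the lever appears immediately.

If even the sign-trackers show no preference across the four tests, I'd stop and report sign-tracking without detectable conditioned reinforcement. For the next cohort, plan about four tests from the outset. You can habituate them to inert holes beforehand, briefly so they don't learn that poking is pointless, but the first test may still show no preference.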